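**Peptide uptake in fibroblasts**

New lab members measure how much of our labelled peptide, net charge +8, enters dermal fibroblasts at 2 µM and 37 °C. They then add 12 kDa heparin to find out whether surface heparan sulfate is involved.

1. Count sites first. Each chain binds roughly 55/8 ≈ 7 peptides, so peptide outnumbers sites below 2 × 12/7 ≈ 3.4 µg/mL heparin. There, uptake can rise severalfold, probably through aggregate endocytosis.
2. Titrate from 0.5 to 50 µg/mL against peptide alone. Excess heparin should inhibit, but low doses can go either way and labs differ.
3. Repeat any increase at 4 °C with a matched cold control. Without endocytosis, expect inhibition.
4. Try short heparin fragments to check the explanation. If they do not aggregate the peptide, they should not boost uptake.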